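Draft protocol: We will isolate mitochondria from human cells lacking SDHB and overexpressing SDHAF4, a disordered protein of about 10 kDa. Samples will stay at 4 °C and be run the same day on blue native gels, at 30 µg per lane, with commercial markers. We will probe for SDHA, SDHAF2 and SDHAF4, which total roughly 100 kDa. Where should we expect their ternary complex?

Comments: Decay during storage is already addressed by cold, same-day handling. The weakness is that a calculated size will supply the band's name, although anything else arriving there will look equally convincing. In transcription assays, an RNA that overruns its stop can match one begun further upstream, and be credited to the wrong start.

Here, SDHAF4 oligomers can overlap SDHA–SDHAF2 near 100 kDa and create an apparent trimer. The real trimer may be overlooked near 150 kDa, probably slowed by SDHAF4's disorder. Expect that higher position provisionally, because some laboratories place these complexes below 100 kDa. Check your gel as follows.

1. Run dilutions of each purified component on native and SDS gels to identify self-oligomers.
2. Reconstitute and verify SDHA–SDHAF2, SDHA–SDHAF4 and the trimer, and load them cold beside the samples.
3. Probe entire lanes, and test whether SDHAF4 co-precipitation with SDHA tracks the upper band across knockout and rescue lines.
4. If the SDHAF4 complexes run near 150 kDa, label the 100 kDa band as probable SDHA–SDHAF2, with any SDHAF4 there probably in separate oligomers.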